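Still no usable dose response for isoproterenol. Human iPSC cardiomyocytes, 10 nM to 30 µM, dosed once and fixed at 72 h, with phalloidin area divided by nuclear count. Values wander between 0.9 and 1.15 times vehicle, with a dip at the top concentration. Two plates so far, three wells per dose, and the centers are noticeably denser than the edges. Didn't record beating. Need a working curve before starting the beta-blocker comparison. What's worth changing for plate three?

I'd fix the plating first and add a direct readout of beta signaling. Area can stay flat in iPSC cardiomyocytes even when hypertrophic genes respond strongly, and in crowded wells, area per nucleus mostly measures density.

Seed subconfluently, mix the suspension often, and rest the plate level at room temperature for 20 to 30 minutes before incubating. Use six wells per dose, avoid the outer wells, and measure individual α-actinin-positive cells. Plotting your existing values against nuclear count will show how much density is contributing.

Drug loss is the next suspect, since isoproterenol oxidizes in medium. Make it fresh, protect it from light and replace it daily, with 100 µM ascorbate in all wells. Shift the range to 0.1 nM through 10 µM, as the dip at 30 µM may be toxicity.

Include 10 nM endothelin-1 for the final 24 hours. Judge it by proBNP staining or transcripts, since even endothelin may not increase phalloidin area. Staining can miss weaker responses, so run NPPA and NPPB qPCR on sister wells after 24 hours of isoproterenol before calling it inactive. Record 20-second videos at 37°C before and 10 minutes after the first isoproterenol dose. If beating doesn't accelerate, suspect the drug or the cells' responsiveness.

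If the cells respond but area stays flat, compare the blockers by beat rate, which I'd favor anyway. Use confluent monolayers, pretreat for 30 minutes, and challenge at the isoproterenol EC80. If the comparison must address hypertrophic signaling, use the transcripts, provided they give a dose response.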